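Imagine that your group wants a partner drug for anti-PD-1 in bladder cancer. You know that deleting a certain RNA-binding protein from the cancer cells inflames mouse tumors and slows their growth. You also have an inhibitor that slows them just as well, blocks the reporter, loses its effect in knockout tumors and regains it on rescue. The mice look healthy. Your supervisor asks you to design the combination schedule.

A circulating drug reaches the immune system, while a deletion made in cancer cells stays in those cells. Your schedule depends on that difference, because anti-PD-1 needs T cells to act on. A compound can satisfy all those controls and still reduce the infiltrate. Acriflavine, for instance, can roughly halve tumor leukocytes and work without adaptive immunity, although deleting its target Ago2 draws leukocytes in and relies on adaptive immunity. That pattern rests on limited evidence and is not seen everywhere, so test your own compound.

Before scheduling anything, count CD45+ cells and subsets per milligram near day five and again later. Then run drug against vehicle, and knockout against wild type, in intact and Rag2-deficient mice. Divide each intervention's mean volume by its control's, and test the intervention-by-host interaction on log volumes. A ratio that climbs toward one in deficient animals tells you that adaptive immunity is required. Proceed to the combination if drug and deletion agree on both infiltration and dependence. If they disagree, evaluate another inhibitor first.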